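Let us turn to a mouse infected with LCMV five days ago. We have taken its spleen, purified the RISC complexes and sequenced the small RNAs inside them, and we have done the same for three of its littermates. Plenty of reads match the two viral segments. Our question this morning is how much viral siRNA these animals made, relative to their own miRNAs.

Most people would count every 21–23-nt viral read, but that admits impostors. LCMV's 5′ ends yield abundant, largely Dicer-independent RNAs bearing a non-templated G. They survive RISC purification, and although they peak at 20 nt, longer versions reach your window. So align with soft clipping, include clipped bases in read length, and flag reads starting at a segment terminus with that extra G. Report unflagged 21–23-nt reads per million host miRNA reads, and tally flagged ones separately to learn how much they matter. Never mask the termini, because likely siRNAs cluster there too.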